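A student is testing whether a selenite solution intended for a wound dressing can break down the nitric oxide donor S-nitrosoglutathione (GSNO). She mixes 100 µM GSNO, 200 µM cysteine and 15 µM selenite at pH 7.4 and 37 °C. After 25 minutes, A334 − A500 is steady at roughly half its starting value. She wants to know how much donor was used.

**Does half remain?**

Probably not. This mixture can exhaust GSNO in about five minutes. Secondary products then lift the absorbance to a plateau that mimics leftover donor.

**Doesn't subtracting A500 correct for that?**

No. The products absorb more at 334 nm than at 500 nm, so some signal survives subtraction.

**What should she measure?**

She should collect spectra every 30 seconds for 30 minutes, find the minimum of A = A334 − A500, and calculate (A_start − A_min)/A_start. A rebound makes this a lower bound, so she should also check that the 334 nm band vanished.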